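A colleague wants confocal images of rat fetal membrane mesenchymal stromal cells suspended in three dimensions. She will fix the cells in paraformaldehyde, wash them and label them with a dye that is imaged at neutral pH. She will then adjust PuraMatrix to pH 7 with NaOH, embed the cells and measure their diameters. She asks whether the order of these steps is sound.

Keep fixation ahead of embedding, just as she proposes, because that settles the matter. NaOH-neutralized PuraMatrix increases death among living cells of this type within ten minutes, so live cells destined for a rat heart are mixed with unneutralized peptide. Her cells will already be fixed when they meet the gel, and its preparation cannot affect their survival. Neutral pH is also what her imaging calls for. She should fix, wash and label the cells, neutralize the peptide, and embed them as planned.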